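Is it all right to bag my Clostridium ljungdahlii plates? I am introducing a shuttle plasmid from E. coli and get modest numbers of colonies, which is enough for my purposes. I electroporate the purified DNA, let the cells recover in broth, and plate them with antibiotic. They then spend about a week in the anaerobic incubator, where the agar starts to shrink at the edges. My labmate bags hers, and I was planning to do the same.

Bag the plates inside the chamber, so that they stay anaerobic and do not shrivel over the week. Retained moisture is a concern during plate matings with live E. coli, where the mixture should dry completely on well-dried agar, probably because that holds donor and recipient in contact. You deliver purified DNA by electroporation, so there is no contact step for water to disturb. Your plates only have to support selection and growth. Keep your current procedure, incubate the bagged plates inverted, and verify the plasmid in your colonies as usual.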